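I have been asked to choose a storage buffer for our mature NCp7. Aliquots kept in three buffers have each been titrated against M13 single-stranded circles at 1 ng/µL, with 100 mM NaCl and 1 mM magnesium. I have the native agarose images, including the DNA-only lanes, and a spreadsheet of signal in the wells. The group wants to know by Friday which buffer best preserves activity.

I should rank the buffers by how little protein produces the fastest band ahead of free DNA. Under these conditions, active NCp7 compacts each circle enough to speed it up despite the extra mass and reduced charge. I will plot migration relative to the control against protein concentration, expecting a peak near one protein per 8–10 nucleotides, or 0.3–0.4 µM here. The spreadsheet measures aggregation, a separate step, and could reward damaged protein, since NCp7 that cannot bind zinc aggregates DNA without accelerating it. Smears and wells therefore get their own column.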